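A preparation that removes an obstacle can also remove something the experiment needs. Rice leaves, for instance, are soaked in a clearing solution so that fluorescent cells deep inside can be seen. After brief fixation, the leaf turns transparent but its fluorescence may fade, possibly because fixative penetrated poorly. Some fluorescent proteins survive and others don't, so each needs its own test.

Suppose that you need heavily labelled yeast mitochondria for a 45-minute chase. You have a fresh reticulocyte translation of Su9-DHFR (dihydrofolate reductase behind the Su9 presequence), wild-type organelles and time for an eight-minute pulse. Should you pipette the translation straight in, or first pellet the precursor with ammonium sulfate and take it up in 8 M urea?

The second route treats the whole sample to fix one problem, and so puts its less secure components at risk. Folding is the obstacle here, as opacity is in the leaf, while targeting factors picked up during translation are what may be lost. You would gain an unfolded passenger but begin the chase with less label. The resemblance is one of pattern only, and there is no fixation step to improve.

With strong presequences such as Su9 and Oxa1, precipitation and urea lower import, probably by dislodging those factors. Use the direct route.

1. Leave the precursor in undiluted lysate.
2. Warm 50 µg of mitochondria for ten minutes at 30°C in import buffer with 2 mM each of ATP and NADH.
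3. Add lysate last and mix immediately, titrating upward from 1% by volume.
4. Stop by diluting tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.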